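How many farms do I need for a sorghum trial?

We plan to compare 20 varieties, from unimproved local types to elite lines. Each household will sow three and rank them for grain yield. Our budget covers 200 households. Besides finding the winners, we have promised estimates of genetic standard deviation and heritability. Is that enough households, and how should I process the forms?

Budget about 30 farms per variety if you expect genetic SD to be less than twice the residual SD, and allow for more than 100 if you expect a greater ratio. Your 200 households give exactly 30. A very diverse panel could need upwards of 670 households.

The reason is that rankings measure gaps through upsets. A sorghum that hardly ever loses receives an extreme estimate with an enormous variance, as does one that hardly ever wins. Weighting by precision all but discards both, so the genetic SD comes out low even though the order looks right.

Once the forms are back, proceed as follows.

1. Fit a Thurstonian ranking model with normal errors of variance one and a reference variety fixed at zero. The means m are then in residual SD units.
2. Obtain their covariances by inverting the observed information matrix.
3. Find quasi-variances q that minimize the sum over pairs of [log(qi + qj) − log Var(mi − mj)]².
4. Graph q against m. Some curvature is normal, but ends that shoot upward are a warning even if the fit converged. List varieties always first or always last, since they have no finite estimate. Removing them would also shrink the spread.
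5. Use REML to fit mj = intercept + gj + ej, with g random and weights 1/q. Genetic SD is the square root of Var(g).
6. Compute Cullis heritability as 1 − v/(2 Var(g)), where v is the mean prediction error variance of pairwise differences. Values under about 0.25 are unreliable and may be too high.

The replication targets rest on single-environment simulations of a normal trait. Before packing seed, simulate your allocation over a generous range of SDs, turn the yields into ranks and run both stages, recording bias and failed fits. If 200 households fall short, seek more or promise only the order.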